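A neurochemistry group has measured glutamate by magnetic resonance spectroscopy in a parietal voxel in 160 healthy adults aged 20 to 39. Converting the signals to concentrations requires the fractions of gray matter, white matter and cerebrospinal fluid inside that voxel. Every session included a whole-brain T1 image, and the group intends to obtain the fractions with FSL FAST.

Each fraction is the mean of a partial volume map over the spectroscopy voxel, so it inherits that map's errors. FAST infers the map from noisy intensities by repeatedly updating tissue labels and intensity estimates. Starting this process from MNI priors can change the answer, seemingly trading gray matter for white.

Suppose this displaces everyone's gray matter estimate at some location by d, with independent noise of variance σ². An average of n maps then has mean squared error d² + σ²/n. More scans reduce only the second term. Homemade priors thus stay biased if their ingredients were MNI-seeded, which dictates the order of work.

First, remove that source of d by segmenting every bias-corrected, extracted brain in native space without priors. Review the partial volume outputs for other consistent faults.

Second, because anatomy changes with age, make separate templates for the twenties and thirties. Normalize gray matter intensity, register rigidly to MNI to retain brain size, and average. Alternate nonlinear registration with averaging at ever finer scales until the root mean square difference between rounds stops falling.

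Third, reduce the noise term by moving the partial volume maps through their final warps and averaging within each tissue and decade.

Fourth, register those averages back to each participant and rerun FAST with `-A` for the priors, `-a` for the transform and `-P`. That last flag lets the age-specific anatomy inform the final classification as well as the start. Average the new maps within the spectroscopy mask to obtain the fractions.

Finally, compare automatic masks A with manual masks B on scans withheld from the templates. Use 2|A∩B|/(|A|+|B|) and signed volume differences for gray and white matter, scoring prior-free and MNI-seeded versions too. A white matter gain over using no priors is unproven. The evidence is modest and supplies no correction factor for glutamate, so check the parietal region directly.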